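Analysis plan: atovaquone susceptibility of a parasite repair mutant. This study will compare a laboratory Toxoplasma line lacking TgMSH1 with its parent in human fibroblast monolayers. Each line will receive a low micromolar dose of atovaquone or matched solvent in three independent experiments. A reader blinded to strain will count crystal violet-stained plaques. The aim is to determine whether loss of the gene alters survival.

Treated wells that are empty at days 5–7 will stay in drug and be fixed together around day 12, because the earlier endpoint hides a severalfold advantage in RH-derived TgMSH1 mutants. Spare wells will be checked for healthy vacuoles. Survival will be 100 × drug plaques / solvent plaques, with controls fixed while countable.

The report may describe any survival difference outright and name slow replication as the leading explanation for late plaques. Claiming to have excluded dormancy until drug decay would go too far. We will classify the mutant as tolerant only if its day-12 survival exceeds the parent's.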